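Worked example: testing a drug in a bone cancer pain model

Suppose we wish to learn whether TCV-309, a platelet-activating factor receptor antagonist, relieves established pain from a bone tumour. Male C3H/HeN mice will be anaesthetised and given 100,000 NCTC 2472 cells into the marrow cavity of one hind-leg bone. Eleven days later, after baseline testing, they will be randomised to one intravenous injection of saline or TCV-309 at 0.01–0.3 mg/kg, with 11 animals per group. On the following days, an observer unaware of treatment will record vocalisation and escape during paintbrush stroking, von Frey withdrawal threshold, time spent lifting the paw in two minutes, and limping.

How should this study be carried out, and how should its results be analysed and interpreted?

Baseline testing should confirm that each mouse has developed pain by day 11. We then randomise, inject equal volumes from coded syringes, and test habituated animals at the same time each day, with humane endpoints set in advance.

Most of these measures require movement, so could a drowsy or weak mouse pass for a comfortable one? The impairment would have to persist for days after one small injection, and platelet-activating factor antagonists are not expected to be sedatives or muscle relaxants. The measures also pull in different directions: weakness might reduce withdrawal and paw lifting, but it would hardly make a lame mouse walk more normally. Sedation is therefore an unlikely explanation for improvement across all four.

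The mouse is the unit of analysis. We compare each dose with saline over time, using a repeated-measures model that accounts for baseline, ordinal methods for the brushing and limping scores, and correction for multiple comparisons. Same-day comparisons matter because pain tends to worsen as the tumour grows. We choose a primary outcome beforehand and report effect sizes with confidence intervals, since 11 mice per group will reliably reveal only fairly large effects.

If treated mice show lower brushing scores, higher withdrawal thresholds, less paw lifting and less limping, especially in a dose-related pattern, we conclude that TCV-309 relieves established bone cancer pain in this model.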